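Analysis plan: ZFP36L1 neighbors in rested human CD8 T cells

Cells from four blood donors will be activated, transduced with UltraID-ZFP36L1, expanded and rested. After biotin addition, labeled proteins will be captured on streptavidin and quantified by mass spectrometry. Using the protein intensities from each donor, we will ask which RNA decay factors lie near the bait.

Once expression is confirmed, cultures will receive 500 µM biotin for 16 hours at 37°C. The customary 50 µM for 10 minutes labels FLYRD18 cells but yields no clear labeling in expanded human T cells, for reasons that remain unsettled. Enrichment will be assessed within donors against UltraID-GFP and transduced cultures without added biotin, matched for solvent and activation state. Any follow-up on timing will use separate cultures labeled for 2 to 3 hours, accepting only slight overall separation of bait and control. The primary analysis will use the 16-hour samples.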